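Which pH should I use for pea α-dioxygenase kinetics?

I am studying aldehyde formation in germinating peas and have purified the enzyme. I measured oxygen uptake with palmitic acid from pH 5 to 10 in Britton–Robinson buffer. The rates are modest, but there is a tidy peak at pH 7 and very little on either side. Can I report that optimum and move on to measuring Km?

**Best answer:** Remeasure it first. Britton–Robinson contains phosphate, which can strongly inhibit purified α-dioxygenases, as can some sulfonate buffers such as PIPES. Inhibition may vary with pH, creating a false peak that normalizing cannot remove.

Use individual 0.1 M buffers: acetate up to pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Plot them separately, and compare Tris with glycine at pH 9. Few homologues have been examined, so also run your mixture beside Tris at identical pH and ionic strength. If it gives lower rates, discard the original curve.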